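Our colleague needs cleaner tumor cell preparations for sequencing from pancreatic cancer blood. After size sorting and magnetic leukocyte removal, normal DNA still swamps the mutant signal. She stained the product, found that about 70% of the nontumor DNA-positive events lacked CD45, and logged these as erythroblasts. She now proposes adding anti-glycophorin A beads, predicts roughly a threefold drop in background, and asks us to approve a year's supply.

The purchase should wait, because the prediction depends on an identity she has not measured. This enrichment also retains bare nuclei, which carry DNA but lack the surface antigens that beads capture. They can form about half the background, with erythroblasts nearer a sixth. In that case even perfect erythroid depletion would leave most of the unwanted DNA.

She should stain fresh product with fluorescent concanavalin A, a DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41. Intact cells and purposely isolated nuclei will establish the lectin threshold. Tumor-negative events with lectin signal and no lineage signal count as bare nuclei, provided brightfield shows no cytoplasm. Those with glycophorin A alone count as erythroblasts. With leukocytes and megakaryocytes included, more than nine tenths of the background may be explained.

If erythroblasts make up a fraction f of that background, the best possible fold reduction is 1/(1 − f). For one sixth, that is only 1.2-fold.

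Typical shares are poorly established, and some patients have abundant erythroblasts, so she should measure f in several patients before ordering.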